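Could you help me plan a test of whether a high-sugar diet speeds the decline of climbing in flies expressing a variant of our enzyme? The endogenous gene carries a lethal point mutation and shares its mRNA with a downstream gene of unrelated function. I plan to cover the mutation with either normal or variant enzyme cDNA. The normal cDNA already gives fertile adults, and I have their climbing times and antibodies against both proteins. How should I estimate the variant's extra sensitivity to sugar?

Rebuild both transgenes to include the intact downstream gene in its natural position, keeping your working promoter. A point mutation can deplete both products of a shared message, even when their functions are unrelated. Your fertile controls could therefore be impaired already, which could mask the variant's effect. Evidence for such depletion is narrow and does not cover climbing, so check your own stocks.

1. Run replicate westerns for the downstream protein in wild type, unrescued mutants and each rescue, before the mutants die. Calculate (signal / loading control) / (the same ratio in wild type). A deficit that persists with cDNA but disappears with both genes implicates both products. If the allele spares the partner, your cDNAs are suitable.
2. Score all emerging adults before exclusions, and confirm that the normal rescue climbs like background-matched wild type.
3. Check dosage with zero, one and two copies in wild type, using matched insertion-site controls.
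4. Age both rescues on both diets in replicate vials. Extra sensitivity equals the sugar-induced increase in decline in variant flies minus that in normal rescues.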